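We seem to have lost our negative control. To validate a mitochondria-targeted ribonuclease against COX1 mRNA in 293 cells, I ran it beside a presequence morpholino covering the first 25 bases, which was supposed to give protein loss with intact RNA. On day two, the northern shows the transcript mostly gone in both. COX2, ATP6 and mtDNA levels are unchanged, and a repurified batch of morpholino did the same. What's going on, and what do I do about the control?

The morpholino is probably causing real, on-target COX1 mRNA loss. It doesn't recruit RNase H, but blocking this transcript's 5′ end can rapidly deplete it, possibly because untranslated RNA is degraded. Unchanged COX2, ATP6 and mtDNA, plus the repurified batch, argue against toxicity or contamination.

1. Make a catalytically dead ribonuclease, with matched targeting and expression, your negative control, checking that it spares translation. Include a non-targeting active version to reveal nonspecific cleavage.
2. Keep the morpholino as a positive knockdown control, beside a scrambled presequence conjugate. Blocking translation doesn't always lower COX1 mRNA, so check this explanation with a conjugate binding around 200 bases in, which should spare both translation and RNA.
3. If you need blocked translation with intact RNA, try 2, 4, 8 and 24 hours, pairing northerns with metabolic labelling because existing protein lingers. There may be no clean window.

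To demonstrate direct cleavage, map early RNA ends by RACE, looking for ends at the intended site only with active enzyme.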